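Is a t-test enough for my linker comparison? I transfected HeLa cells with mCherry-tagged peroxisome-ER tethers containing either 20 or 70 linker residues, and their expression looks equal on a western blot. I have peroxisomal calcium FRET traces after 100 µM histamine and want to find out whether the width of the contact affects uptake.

You need more conditions first. Native ACBD5 contacts can make unequal tethers look alike. Run both constructs and a non-bridging control under control and ACBD5 siRNA, then test the tether-by-depletion interaction across independent transfections to see whether rescue differs.

Your blot also misses linker effects on targeting and peroxisome position. Compare cells with similar mCherry signal on peroxisomes and similar peroxisome distances from the nucleus. This matching is unproven, so show unmatched results too. Call any difference a construct effect unless electron microscopy confirms different gaps with everything else comparable.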